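A two-photon microscopist naturally assumes that doubling laser power makes a dye fade at least eight times faster, as many do. Fixed specimens stained with DAPI and excited near 590 nm fade at most about four times faster. Nobody knows why.

DNA engineers have their own rule, that strand exchange stops accelerating once the starting overhang reaches six bases. With a peptide nucleic acid overhang, speed keeps rising, probably partly because its strong pairing resists exchange. Both limits describe the materials on which they were learned.

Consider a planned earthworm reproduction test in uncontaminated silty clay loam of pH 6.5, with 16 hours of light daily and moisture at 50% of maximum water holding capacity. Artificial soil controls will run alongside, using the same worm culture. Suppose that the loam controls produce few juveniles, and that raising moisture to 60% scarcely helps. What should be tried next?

Both attempts stay inside a range developed for another material. An inherited range leads us to expect the old behaviour, even where the underlying properties differ. The 60% ceiling resembles the six-base limit: sufficient in artificial soil, but short of what this loam needs. Its small pores can hold water at around −1,600 hPa even then, dry enough to halt cocoon laying in some earthworm species. We might discard a usable soil, believing that moisture had been excluded.

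Try wetter soil, chosen by suction. Determine the loam's retention curve and bring it to about −40 hPa (pF 1.6), matching the artificial soil. Without a curve, start at 75% of capacity and adjust with a tensiometer. Add the final water without stirring, document the departure from 40–60%, and rerun the controls.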